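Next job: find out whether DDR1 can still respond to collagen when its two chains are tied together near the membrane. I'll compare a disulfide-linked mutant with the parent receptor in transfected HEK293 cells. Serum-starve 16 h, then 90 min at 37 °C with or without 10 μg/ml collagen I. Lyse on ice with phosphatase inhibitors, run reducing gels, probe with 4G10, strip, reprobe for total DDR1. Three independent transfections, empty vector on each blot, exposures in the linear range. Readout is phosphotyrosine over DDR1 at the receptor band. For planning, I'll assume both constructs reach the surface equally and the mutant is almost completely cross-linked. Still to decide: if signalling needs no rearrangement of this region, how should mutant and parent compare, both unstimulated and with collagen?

They should look alike. Both should show little phosphotyrosine without collagen and a strong rise with it, reaching about the same phosphotyrosine/DDR1 ratio. Empty vector should give little or nothing at that position.

If this region need not move, tying it together neither supplies the activating step nor blocks it. Equal surface delivery gives collagen equal access, and with cross-linking almost complete, the few unlinked receptors could not plausibly account for a parent-sized response. Reducing gels put both constructs at the monomer position for direct comparison.

Could 4G10 at one time point hide a change in speed or at a single tyrosine? It could, but the question is whether the tied receptor responds. DDR1 phosphorylation builds slowly and persists for hours, so 90 min is a suitable time, and blocking a required movement should cut the overall signal substantially. Finer differences would not alter that verdict.

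I'll run it as planned and read matching basal and stimulated ratios across the three transfections as activation without the chains separating at the tether.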